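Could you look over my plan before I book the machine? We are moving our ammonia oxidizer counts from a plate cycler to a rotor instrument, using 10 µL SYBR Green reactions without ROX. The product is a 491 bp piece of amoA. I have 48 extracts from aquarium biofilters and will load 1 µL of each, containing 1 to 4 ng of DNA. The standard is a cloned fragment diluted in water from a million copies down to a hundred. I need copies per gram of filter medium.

Make one change before you run: put non-target DNA in every tube. Your samples bring nanograms of DNA, while your standards bring picograms or less. With a product this long, nearly empty reactions can amplify much less efficiently. The standards then cross the threshold late, and the filters appear to hold several times more copies than they do. A respectable standard curve can hide this, and changing instruments is no reason to expect it to disappear.

1. Linearize the standard, and choose a carrier with no binding sites for your primers. The sequence of pUC19 is easy to search.
2. Aim for 0.05 ng/µL of carrier in the final reaction. Each tube gets 5 µL of 2x mix, primers at your optimized concentration, 0.5 µL of 1 ng/µL carrier, 1 µL of template and water to 10 µL. Prepare one master mix for standards, samples and blanks.
3. First try 0, 0.025, 0.05 and 0.1 ng/µL with a high standard, a low standard and a few filter extracts. Higher doses can produce artificial efficiencies above 100%.
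4. Export fluorescence without baseline subtraction. You have no ROX, so skip that normalization. Let LinRegPCR estimate each baseline and fit log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1).
5. Keep the lowest dose at which standards and extracts agree, within 70–110%.
6. Recalculate copies at thresholds spanning a tenfold range. Estimates that drift suggest a remaining mismatch.
7. Confirm that blanks stay negative and melt peaks are unchanged, and test inhibition separately. If you have quantified genomic DNA from an ammonia oxidizer, measure it at high and low concentrations.

The evidence for this comes from one laboratory, and not every master mix responds. Your tubes without carrier will show whether yours does.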